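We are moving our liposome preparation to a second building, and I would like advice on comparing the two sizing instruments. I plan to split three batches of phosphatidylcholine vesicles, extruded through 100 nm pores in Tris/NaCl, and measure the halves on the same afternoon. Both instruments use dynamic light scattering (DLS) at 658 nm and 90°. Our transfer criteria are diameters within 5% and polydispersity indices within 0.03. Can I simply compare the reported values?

Yes, compare diameter with diameter and polydispersity index (PDI) with PDI, just as the cumulant fits report them.

The trouble in cross-checking such vesicles arises when one instrument counts particles by nanoparticle tracking analysis and its distribution is converted to intensity weighting with a thin-shell model. That calculation makes extruded phosphatidylcholine vesicles look more uniform than DLS does. Both of your instruments are DLS units with the same wavelength and angle. They weight the vesicles identically through the measurement itself, and there is no tracked distribution or scattering model between their results.

The ordinary transfer procedure is all you need.

1. Dilute each batch to your normal measuring concentration in filtered Tris/NaCl, mix it, and divide it between two clean cuvettes.
2. Set both instruments to your usual temperature, enter the buffer's viscosity and refractive index, and let the cuvettes equilibrate.
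3. Collect three 1 min runs from each half.
4. Fit every run by cumulants, taking the intensity-weighted z-average diameter and the PDI.
5. Average the three diameters and the three PDI values for each batch on each instrument.
6. Calculate the percentage difference in diameter as 100 × (new − original)/original. Calculate the PDI difference by subtracting the original instrument's average from the new one's.
7. Enter the averages and differences in the transfer record, with one row per batch.

Sign off the transfer when all three rows show diameters within 5% and PDI values within 0.03, using the intensity-weighted results as reported.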